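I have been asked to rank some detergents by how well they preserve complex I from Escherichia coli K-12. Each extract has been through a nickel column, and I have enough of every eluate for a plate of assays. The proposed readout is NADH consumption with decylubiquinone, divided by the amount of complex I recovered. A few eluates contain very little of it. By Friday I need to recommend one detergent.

E. coli also makes NDH2, which reduces quinone with NADH. It can survive purification from Yarrowia, so I should allow for carryover here, perhaps differing between detergents. A dead preparation could then rank well. I will start reactions with 200 µM deamino-NADH, which NDH2 essentially ignores, and run NADH alongside, each with and without piericidin A. Inhibitor-insensitive activity seen only with NADH would point to contamination. I will rank by deamino-NADH rates and normalize only those clearly above the inhibited baseline, because dividing background by a tiny recovery creates apparent activity.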